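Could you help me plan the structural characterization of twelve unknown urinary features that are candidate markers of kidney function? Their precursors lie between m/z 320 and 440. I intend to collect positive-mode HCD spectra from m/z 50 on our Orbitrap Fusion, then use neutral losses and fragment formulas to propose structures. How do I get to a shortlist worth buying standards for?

Your neutral losses depend on heavy fragments, so secure those first. On a Fusion, fragments above roughly five times the scan's lower limit can be weak, which here means above 250. Support for this is sparse, and findings vary by lab. Infuse a standard near m/z 400 with fragments either side of 250, and alternate lower limits of 50 and 85, changing nothing else. If absolute intensities repeatedly rise above 250 while holding at 85–250, build your shortlist from spectra starting at 85, giving up smaller ions. Without that gain, keep 50.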